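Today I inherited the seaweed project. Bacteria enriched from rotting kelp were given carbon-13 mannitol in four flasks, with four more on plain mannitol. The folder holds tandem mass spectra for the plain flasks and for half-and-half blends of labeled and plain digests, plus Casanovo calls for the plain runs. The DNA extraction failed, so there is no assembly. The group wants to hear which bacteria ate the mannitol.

My instinct is to load all the calls and let the decoys sort them out. But what would a decoy catch? It models a chance match, whereas my worst errors will be nearly right, with the exact mass and a few residues off. One of those could beat the real sequence on its own spectrum, and I would have label belonging to nobody, or to the wrong bacterium. If I struck that row out, I still would not have the real peptide.

So I have to be selective at the start. I will pool the calls, keep scores over 0.99, search with cleavage off at a 1% false discovery rate, and run MetaProSIP.

Will that waste good sequences? It will waste some, but the ones released from competition may more than compensate. I cannot assume so for kelp bacteria, so I will also search from scratch at 0.95 and 0.995 and see which spectra change hands. The winner is whichever gives the most labeled peptides shared by two or more flasks and matching sensible marine references.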